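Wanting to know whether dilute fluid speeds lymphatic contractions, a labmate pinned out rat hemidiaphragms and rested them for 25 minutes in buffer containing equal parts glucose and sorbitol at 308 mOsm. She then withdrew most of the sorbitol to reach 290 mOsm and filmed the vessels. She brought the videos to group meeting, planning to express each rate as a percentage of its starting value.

Her starting rate is probably about a fifth too low because of sorbitol itself. Withdrawing it could therefore mimic osmotic acceleration, even in percentages.

She should first rule out glucose suppression by comparison with about 5 mM. She can then repeat with 16.5 mM glucose, lowering mannitol from 16.5 to 1 mM, after validating the swap at constant osmolarity. The rest period belongs in non-suppressive glucose-only buffer. Mannitol holds frequency reliably for only around 20 minutes, so resting in it would consume the time needed for baseline and filming.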